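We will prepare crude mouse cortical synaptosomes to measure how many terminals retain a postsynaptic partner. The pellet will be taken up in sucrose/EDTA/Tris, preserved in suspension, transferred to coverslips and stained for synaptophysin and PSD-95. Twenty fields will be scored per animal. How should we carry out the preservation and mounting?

This draft reads natural contacts from objects that are treated while free to move. Chemical processing can create arrangements of its own, much as resin embedding leaves muscle filaments regularly spaced but abnormally close. Here, joining unrelated particles would exaggerate partner retention.

Avoid formaldehyde, which clumps suspended synaptosomes even after short, cold fixation and quenching, probably through continued crosslinking. The crosslinker EGS disperses them better on qualitative evidence, though aggregates also form without fixative.

1. Minimise pelleting and delays. Resuspend in ice-cold PBS, because Tris consumes EGS, and pass once through a 27-gauge needle.
2. Add EGS, freshly dissolved in dry DMSO, to 2–2.5 mM for ten minutes.
3. Quench with 50 mM glycine for 30 minutes at 4°C.
4. Let the negatively charged particles bind positively charged polylysine glass for an hour, without centrifuging.
5. Before scoring partners, take a mixture of separately dyed aliquots through the procedure. Treat objects with both dyes as suspected aggregates.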